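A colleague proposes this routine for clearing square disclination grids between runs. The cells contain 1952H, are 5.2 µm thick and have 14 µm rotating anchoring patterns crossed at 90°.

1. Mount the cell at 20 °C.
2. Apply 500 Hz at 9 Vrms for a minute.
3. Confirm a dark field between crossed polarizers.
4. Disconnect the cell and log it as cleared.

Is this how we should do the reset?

Standing the director upright at one low frequency is the obvious reset, but the grid can partly come back afterward, and step 3 would miss that. Replace step 2 with an 8 Vrms sweep from 5 kHz down to 1 kHz, passing the 1.74 kHz crossover. Hold at the final frequency and switch off, budgeting tens of seconds for switching. Taken together, these steps leave fewer defects, although some may stay. Move the inspection to after relaxation at zero field, add a view without polarizers, and log the cell as cleared only once it passes.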